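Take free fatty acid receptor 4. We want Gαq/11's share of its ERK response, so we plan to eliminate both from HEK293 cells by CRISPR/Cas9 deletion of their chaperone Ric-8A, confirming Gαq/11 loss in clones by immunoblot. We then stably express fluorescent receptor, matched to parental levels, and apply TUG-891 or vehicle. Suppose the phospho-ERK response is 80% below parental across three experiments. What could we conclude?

I first need to ask what deleting Ric-8A actually removes. It folds Gαq and Gα11, so I would expect the immunoblot to show them heavily depleted. But it also serves the Gαi/o and Gα12/13 families, with Gαs depending mainly on Ric-8B. The clones would therefore be deficient in three G protein families, and a Gαq/11 blot would look convincing while revealing only one.

Is that enough to matter? FFA4 can couple to Gi/o, which is a well-established route to ERK, and losing several Gα families can also disturb Gβγ availability and basal signalling. If Gi/o supplied even a quarter of the parental response, the interpretation of an 80% drop would change substantially. Gq/11 may well dominate in HEK293 cells, but assuming so would presuppose the answer. Matching receptor levels does nothing to separate these contributions.

I also wonder about compensation or clonal variation in other G proteins. Independent clones could address chance differences, but the larger problem is a direct consequence of losing the chaperone and would recur in every clone.

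I would conclude only that Ric-8A loss reduces the TUG-891 ERK response by 80%, consistent with substantial G protein dependence. I could not assign that 80% to Gαq/11, or call the remaining 20% G protein-independent. To measure Gαq/11 dependence, I would treat the parental receptor line with YM-254890 or FR900359, or delete GNAQ and GNA11 directly and rescue with Gαq, testing Gi/o inhibition alongside.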